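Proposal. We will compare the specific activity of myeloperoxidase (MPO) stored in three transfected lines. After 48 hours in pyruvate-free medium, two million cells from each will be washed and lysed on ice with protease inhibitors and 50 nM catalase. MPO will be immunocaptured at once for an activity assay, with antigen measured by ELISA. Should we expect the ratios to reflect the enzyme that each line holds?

Review. Two days of incubation raises the question of whether the analyte is being converted while it waits, leaving less of the original to find. Even a normally durable trifluoromethyl group can occasionally become an acid during slow crystallisation. Secreted MPO is certainly vulnerable: hydrogen peroxide in the medium inactivates it, lowering activity per antigen differently for each line.

That loss, however, affects enzyme out in the medium, which the applicants discard. Intracellular specific activity is not improved by removing the medium's peroxide with catalase.

I therefore do not expect peroxide in the medium to distort the ratios, although extraction itself may inactivate some enzyme, so treat them as lower bounds for what each line holds. Proceed as written, using separate wells for activity and antigen and the same purified standard for both.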